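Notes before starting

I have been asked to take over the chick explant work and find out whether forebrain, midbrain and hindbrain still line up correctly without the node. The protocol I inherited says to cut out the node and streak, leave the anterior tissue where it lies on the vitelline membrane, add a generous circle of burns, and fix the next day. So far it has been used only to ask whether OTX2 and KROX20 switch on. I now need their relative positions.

Leaving the tissue where it lies means leaving a slot through the neural plate. Inside a generous circle, the halves can collide and push backwards into that space, so I could find OTX2 behind KROX20 purely through folding. That was tolerable for scoring presence, but it would ruin my question.

I will ease the edges together with an eyelash knife, then burn a tight barrier right around the explant at about 250°C so that the midline heals. Only example images support this, so I will film my first cultures and settle on a spacing that holds without scorching.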